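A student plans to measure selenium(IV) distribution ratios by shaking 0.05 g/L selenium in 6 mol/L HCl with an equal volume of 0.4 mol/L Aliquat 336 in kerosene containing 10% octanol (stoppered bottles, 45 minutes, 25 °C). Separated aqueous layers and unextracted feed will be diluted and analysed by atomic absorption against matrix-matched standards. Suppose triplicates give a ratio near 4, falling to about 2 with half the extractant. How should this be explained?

The telling detail is that the distribution ratio halves when the extractant concentration halves, giving a slope of about one on a plot of log D against log extractant concentration. Reading that slope as chemistry assumes equilibrium, since a rate-limited transfer could also increase with extractant. Is 45 minutes enough? Shaking disperses the liquids into small droplets, and extraction by a quaternary ammonium salt typically equilibrates within minutes. Selenium(IV) also exchanges its oxygen and chloride ligands readily in strong acid, so there is no slow chemical step to expect. The contact time is ample, and the ratios can be treated as equilibrium values.

With equal phase volumes, D is the feed concentration minus the remaining aqueous concentration, divided by that remaining concentration. A ratio of 4 therefore means 80% extraction, leaving 0.010 g/L, while a ratio of 2 means about 67%, leaving 0.017 g/L.

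The fall follows from mass action. Selenium is only about 0.6 mmol/L, so even 0.2 mol/L Aliquat 336 is in roughly 300-fold excess and its free concentration barely changes. Acid and chloride are effectively constant too. In 6 mol/L HCl, selenium(IV) can form chloro species that associate with the ammonium salt and enter the kerosene, with octanol keeping the product dissolved. If each selenium requires n extractant units, D varies as the extractant concentration raised to the power n. The results are thus consistent with about one Aliquat unit per extracted selenium.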